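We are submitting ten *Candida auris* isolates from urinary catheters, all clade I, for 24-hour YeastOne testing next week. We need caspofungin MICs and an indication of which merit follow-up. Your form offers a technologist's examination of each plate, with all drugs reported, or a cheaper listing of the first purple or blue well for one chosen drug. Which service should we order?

Thank you for asking before you booked. The cheaper service rests on a single indirect signal, with nothing to compare it against. Signals generated by living cells can outlast their ability to grow normally, so relying on one alone risks mistaking survival for resistance.

On these plates, metabolism is what turns the dye pink. A minority of wild-type clade I isolates do that in every caspofungin well even though growth is inhibited. The listing would give them as above 8 mg/L, when reference testing would put them at 1 mg/L or less. Real mutants would get the same entry, and you would have no way to sort them.

Order the technologist's examination. For caspofungin rows that change color, we will take the first purple or blue well and disregard any pink above it. For rows that are wholly pink, we will view the well bottoms through a magnifying mirror and report the lowest concentration with about half the control's growth. We will give an off-scale result only if no well qualifies, and mark growth readings as off-label.

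We will read anidulafungin and micafungin by color as the cross-check. Plan on *FKS1* sequencing for any isolate above 0.25 mg/L with either, whatever its caspofungin result.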